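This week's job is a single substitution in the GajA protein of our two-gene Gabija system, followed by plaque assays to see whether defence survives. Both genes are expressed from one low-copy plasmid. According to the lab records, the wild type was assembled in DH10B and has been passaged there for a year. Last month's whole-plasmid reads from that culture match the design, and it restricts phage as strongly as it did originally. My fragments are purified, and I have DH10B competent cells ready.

Lost protection can be attributed to an edit only when the rest of the operon is intact. That becomes a worry when a complete, expressed defence system enters a host that may not tolerate it. With BREX, for instance, an ordinary cloning strain can return only inactivated copies, and the remedy is to transform directly into a strain that maintains the working system.

For our plasmid, DH10B is such a strain. The wild type was recovered there, and after a year it still has the right sequence and full activity. There is no reason to look for another host, so I will clone as usual.

I will assemble the fragments, transform DH10B, select and send a few colonies for whole-plasmid sequencing. A correct clone will go into plaque assays beside wild type, empty vector and a gajA deletion, using three independent cultures of each. Dividing the titre on empty vector by the titre on each strain gives its fold protection. If the verified mutant loses protection, I will attribute that to the substitution.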